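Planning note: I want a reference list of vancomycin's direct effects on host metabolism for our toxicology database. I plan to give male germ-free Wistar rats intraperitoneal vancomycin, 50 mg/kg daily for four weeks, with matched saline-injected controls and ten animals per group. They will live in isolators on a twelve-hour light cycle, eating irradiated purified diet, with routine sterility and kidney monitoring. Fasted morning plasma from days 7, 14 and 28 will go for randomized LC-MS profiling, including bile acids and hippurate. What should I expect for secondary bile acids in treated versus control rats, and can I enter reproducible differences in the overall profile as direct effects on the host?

Secondary bile acids such as deoxycholate and lithocholate require bacterial 7α-dehydroxylation, so I expect them to be absent or at background in both groups. The familiar fall after vancomycin cannot happen in rats that have no bacteria to lose. Conjugated primary bile acids should dominate, and hippurate should be low on a purified diet, although the host can still make some. A clear deoxycholate signal would make me suspect contamination or a misassigned isomer.

To call the remaining differences direct, I need the microbiota to be absent, the groups to differ only in drug exposure, and the peaks to represent host metabolites. Sterility monitoring covers the first, while matched injections, diet and sampling times cover most of the second. The enlarged germ-free cecum could catch some intraperitoneal doses, but because vancomycin is poorly absorbed from the gut, that would mainly weaken real effects. Kidney injury could shift many metabolites through reduced clearance, but it is itself host toxicity, and my monitoring will help me recognize it.

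The identity of the peaks is my weakest assumption. Vancomycin, its degradation products and formulation impurities enter only the treated rats. Their ions could separate the groups at all three time points with no change in metabolism, and randomizing the run would not help. However, the drug clears within hours in rats with healthy kidneys, so little should remain if I sample before the next dose. Its multiply charged ions and two-chlorine isotope pattern are also easy to recognize during ordinary annotation, so this does not undermine the design.

I will go ahead as planned, expecting no treatment difference in secondary bile acids. Reproducible changes in identified endogenous metabolites carry little risk of being microbial, and I can enter them as direct in the sense of microbiota-independent, for male germ-free rats at this dose, with the kidney findings alongside.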